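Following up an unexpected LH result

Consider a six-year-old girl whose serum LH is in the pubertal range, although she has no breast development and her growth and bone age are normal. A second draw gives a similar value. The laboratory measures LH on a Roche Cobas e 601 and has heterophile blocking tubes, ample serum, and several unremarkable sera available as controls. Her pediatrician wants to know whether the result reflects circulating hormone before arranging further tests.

Results like this can arise when a patient's antibodies bridge the capture and detection antibodies of a sandwich assay, producing signal without hormone. Blocking reagents neutralize many such antibodies, so a falsely high value usually falls after treatment.

That reading needs caution on Beckman Access/DxI analyzers, where the tubes can themselves raise LH manyfold in some sera, possibly through an interaction with goat anti-mouse complexes on the particles. This laboratory uses the Cobas assay, which has streptavidin-coated particles and is ordinarily little affected by the treatment. The conventional procedure therefore applies.

1. Divide the serum into two aliquots. Treat one using the volume and incubation time in the tube instructions, and hold the other under the same conditions in a plain tube.
2. Prepare the control sera in the same way.
3. Measure all aliquots in one run, and estimate the coefficient of variation (CV) from replicates near the patient's concentration.
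4. Calculate the percentage change as 100 × (treated − untreated) / untreated.
5. Compare its size with 2.8 × CV. If the CV is 4%, for example, a change greater than about 11% exceeds expected analytical variation.
6. Confirm that the controls stay within their corresponding limits, and then interpret the patient's pair.

A clear fall with stable controls supports heterophile interference. Tell the pediatrician that the original LH is unreliable, and record the finding for future immunoassays. Because blocking may be incomplete, obtain a value by another method if an exact concentration is needed.

An unchanged result means that this blocker has demonstrated no interference, although it cannot exclude every kind. If the LH still conflicts with the examination, send untreated serum for measurement on a different platform while the clinical assessment continues.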